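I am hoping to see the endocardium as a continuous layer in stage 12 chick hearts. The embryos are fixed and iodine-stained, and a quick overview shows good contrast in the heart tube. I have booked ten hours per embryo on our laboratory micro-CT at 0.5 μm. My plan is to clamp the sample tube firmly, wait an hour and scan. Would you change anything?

Yes, wrap the tube in a few snug layers of reflective Mylar. Radiant heat during long, close scans can blur and deform the endocardium, and neither waiting nor software prevents that. The film reflects heat while absorbing few X-rays.

First embed the embryo in just-melted cocoa butter in a 4 mm straw and let it set. Though crystalline, it gives a smooth background at 0.5 μm. Then wrap, secure the film outside the view, check rotational clearance and equilibrate. Support for Mylar is limited, so compare scans of a spare, wrapped first.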